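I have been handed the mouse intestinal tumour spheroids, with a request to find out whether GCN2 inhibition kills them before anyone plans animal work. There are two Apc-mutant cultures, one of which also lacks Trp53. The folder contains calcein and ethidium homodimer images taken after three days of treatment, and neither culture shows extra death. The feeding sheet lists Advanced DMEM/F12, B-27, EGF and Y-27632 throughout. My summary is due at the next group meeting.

The word "throughout" bothers me. Y-27632 is there to stop cells dying, and in human colon tumour spheres it can wipe out the core death that follows GCN2 inhibition. More replicates would all carry the same bias. For now I can only write, "No killing detected in the presence of Y-27632; sensitivity undetermined."

I cannot assume this carries over to mice. The evidence is narrow and labs have had mixed results, so I need to test for interference directly.

I will allow about three days for compaction, then set up four arms per culture: vehicle and inhibitor with the supplement, and both again after washing it out. No washout time is established, so I will record mine. The washed vehicle spheres must stay viable and comparable in size and compactness. I will keep the rich medium, since a dense sphere makes its own nutrient gradient.

At 72 hours I will stain again and outline cores and rims separately. For each region, corrected ethidium signal is integrated density − (region area × mean background). Each inhibitor arm gets compared with its own vehicle. If the drug adds death only after washout, I have masking, and I will confirm core apoptosis with cleaved caspase-3.

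Killing seems to depend on functional p53, so the Trp53-null culture may stay negative regardless. I should verify the other culture's status and include responsive, TP53 wild-type human colon spheroids as a control.

If both mouse cultures remain negative, I will check that the compound stops starvation from inducing ATF4. Any glutamine restriction will be exploratory, because labs differ over whether inhibition kills or protects there. It would need a starved vehicle arm and confirmation by knockdown.

Finally, I will track growth separately. GCN2 can support proliferation in fed cells without ATF4, and compounds differ in their effects, so that also needs a knockdown check.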